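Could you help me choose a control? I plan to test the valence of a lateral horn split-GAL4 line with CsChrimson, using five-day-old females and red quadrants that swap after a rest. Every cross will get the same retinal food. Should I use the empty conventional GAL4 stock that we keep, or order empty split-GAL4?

Unequal retinal is the usual worry, but your shared food settles that.

What matters is whether the control lacks only the property under test. If it drops a whole component, that component's incidental effects get assigned to the property. Mast cells, for example, grab antibodies indiscriminately, and look specifically stained if the control simply leaves the antibody out.

Your conventional stock leaves out the split-driver background along with the neuronal expression. Any attraction associated with that background would make neutral neurons appear appetitive, or mask aversive ones.

Order the empty split. With the effector, it can be reproducibly attracted to red light when empty GAL4 isn't, although the evidence is slim and the cause unknown. Get both empty hemidrivers, ideally at your insertion sites, cross them to the same CsChrimson stock, and interleave groups under identical rearing and lighting. Subtract their mean index from your line's, and read a reliably negative difference as relative avoidance, even if your line scores exactly zero.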